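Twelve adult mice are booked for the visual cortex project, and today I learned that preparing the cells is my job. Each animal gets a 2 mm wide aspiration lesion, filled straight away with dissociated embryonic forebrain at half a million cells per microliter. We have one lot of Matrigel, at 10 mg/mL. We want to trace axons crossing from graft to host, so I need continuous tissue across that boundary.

Contact matters most, so I shouldn't make the gel richer just to be safe. At 1:2 or 1:3 Matrigel to medium, I'd risk border gaps and unpredictable sizes. I'll combine 10 µL Matrigel with 40 µL medium on ice and resuspend the pellet to density using that 1:4 mix. Its 2 mg/mL should set in the cavity despite missing the standard firm-gel minimum. Going to 1:5 would probably cost area but might improve vascularization. This is lightly tested and not every lab agrees, so I'll check borders, area and vessels in a two-week pilot of 1:3 through 1:5.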